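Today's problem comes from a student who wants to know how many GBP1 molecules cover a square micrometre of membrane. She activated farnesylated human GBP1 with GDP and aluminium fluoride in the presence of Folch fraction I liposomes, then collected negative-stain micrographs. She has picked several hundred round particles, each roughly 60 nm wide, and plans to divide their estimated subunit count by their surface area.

Before she divides, ask whether those particles contain membrane. Beside Folch vesicles, activated GBP1 mostly buries its farnesyl groups in free stacks and discs, and the discs are just this size. Extra phosphatidylserine or PI(4,5)P2 won't help, because charge doesn't ensure binding. She should switch to brain polar lipid extract, or add 25% cholesterol, confirm binding by protein-to-lipid FRET, and measure only vesicles with a fringe about 28 nm thick. Laboratories differ on this preference, so have her check by omitting liposomes. Particles that still appear cannot be coated vesicles.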